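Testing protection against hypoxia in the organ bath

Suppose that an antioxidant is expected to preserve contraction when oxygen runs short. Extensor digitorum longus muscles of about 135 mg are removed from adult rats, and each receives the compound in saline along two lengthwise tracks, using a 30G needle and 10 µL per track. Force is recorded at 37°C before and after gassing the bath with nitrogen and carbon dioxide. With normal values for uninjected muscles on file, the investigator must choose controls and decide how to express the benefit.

Design the experiment around a loss of roughly 30% of maximal specific force from the needle itself. A calculation from cross-sectional area allows only a few percent and is badly misleading. The fibers run slightly obliquely and span less than half the muscle, so one track may disable many of them, although this explanation is untested. Saline at this volume adds no measurable harm.

1. Predict vehicle force as 0.7 times your normal uninjected maximum. Tolerated solutions may leave as little as about 0.6, so such a value does not establish toxicity.

2. Run a pilot with untreated, needle-only and vehicle muscles, all handled for the same time. The first two differ by the puncture cost and the last two by the fluid cost. Replace 0.7 with your measured ratio, and assess the antioxidant against vehicle.

3. Standardize track number, length and direction. If more force is needed, try removing or shortening a track before lowering the volume.

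4. Assess damage at 100–200 Hz. Responses at 1 or 60 Hz may fail to reveal it.

5. Take each baseline after injection, and divide post-hypoxia force by it. Punctured and intact controls tend to keep similar fractions despite starting at different forces.

6. Present specific force in N/cm² beside those fractions. An antioxidant may improve retention and still leave muscles weaker than uninjected ones.

The preparation is behaving as expected when untreated muscles reach their customary force and the needle-only and vehicle groups agree. A vehicle group far below needle-only calls for a review of the solution and its volume.

These magnitudes have a narrow evidence base, which is why the pilot matters. Do not assume that they apply to larger muscles, other needles or paths, greater volumes, or animals allowed to recover after injection.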